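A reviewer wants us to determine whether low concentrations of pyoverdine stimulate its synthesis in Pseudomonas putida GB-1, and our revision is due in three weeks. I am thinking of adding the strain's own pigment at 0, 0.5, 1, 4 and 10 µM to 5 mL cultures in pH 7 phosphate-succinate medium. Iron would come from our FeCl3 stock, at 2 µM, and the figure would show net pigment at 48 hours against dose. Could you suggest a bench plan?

Build the figure around ferrous sulfate. Your FeCl3 would induce the zero-dose cultures, leaving the 10 µM point below its control and suggesting only repression. With fresh 2 µM FeSO4, GB-1 makes negligible pyoverdine in this medium over two days, and you can expect the 1 µM addition to bring the total to tens of micromolar.

Start acid-soaking the glassware now, allowing at least two days, and give it 6–7 ultrapure water rinses. Dispense two sets of your five doses in triplicate. Bring one set to 2 µM iron with newly dissolved, 0.2 µm-filtered FeSO4·7H2O and the other with FeCl3, adding iron last as a guard against precipitation.

Disperse a loopful of cells in 1 mL of medium and use 10 µL per tube. After 48 hours at room temperature and 150 rpm, centrifuge for 5 minutes at 13,000 g. For a 1 cm path, net pyoverdine in µM is supernatant A400 divided by 0.019, minus the dose.

Plot both series, and answer the reviewer with the increase over the zero-dose FeSO4 cultures.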